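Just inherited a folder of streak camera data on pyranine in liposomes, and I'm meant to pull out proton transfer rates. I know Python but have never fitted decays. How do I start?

Start by fitting one dataset, ideally free pyranine in water, where proton transfer should take about 90 ps.

1. Find the axis calibrations, sample notes and instrument response, usually recorded from scattered laser light.
2. Subtract background, then integrate over 430 to 460 nm (protonated dye) and 510 to 550 nm (deprotonated).
3. Fit the blue decay with two exponentials convolved with the response, using scipy.optimize.least_squares and letting time zero float. Without a measured response, use a Gaussian.
4. Check that the residuals are patternless and the green rise matches the fast blue decay.
5. Estimate the rate as 1/τfast minus 1/τ0, with τ0 about 5 ns.

For phosphatidylcholine liposomes, start τfast near 200 ps, since trapped dye can be slower, probably through membrane contact. Check whether external dye was removed, as it otherwise dominates.

Report each result as an apparent rate, because recombination and membrane-bound dye both add slow tails. Keep the fitting windows identical across samples.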